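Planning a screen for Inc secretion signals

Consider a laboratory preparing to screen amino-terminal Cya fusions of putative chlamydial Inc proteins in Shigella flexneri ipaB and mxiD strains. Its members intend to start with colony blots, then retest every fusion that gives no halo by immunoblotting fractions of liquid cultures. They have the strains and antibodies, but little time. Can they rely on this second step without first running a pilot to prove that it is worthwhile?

Yes. This is the host, reporter and class of candidate for which liquid retesting is known to work. Most such fusions that lack a halo are secreted in broth, and stopping at colonies can be expected to miss more than a third of the positives. A pilot would not alter the decision, and the routine controls show whether each run is valid.

Each halo-negative fusion is grown to exponential phase in both strains. The supernatant is concentrated 25-fold relative to the pellet, and both fractions are probed for Cya. Reprobing must show cAMP receptor protein retained in the pellet, which excludes lysis, and IpaD in the ipaB supernatant, which demonstrates active secretion. The test is repeated if either control or expression fails, or if mxiD releases the fusion.

A practical way to score is against expression. A clear share exported only by ipaB indicates a signal, whereas a slight trace of a very abundant fusion does not. The laboratory should adopt the retest from its first batch and apply it to every fusion without a halo.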